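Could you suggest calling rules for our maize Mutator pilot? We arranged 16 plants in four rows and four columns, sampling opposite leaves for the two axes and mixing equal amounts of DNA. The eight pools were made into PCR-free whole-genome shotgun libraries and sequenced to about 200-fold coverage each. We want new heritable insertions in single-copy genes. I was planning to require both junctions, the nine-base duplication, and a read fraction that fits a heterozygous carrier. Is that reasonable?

Go ahead with those rules, including both junctions and the abundance check. They become harmful when junctions are recovered by many cycles of transposon-anchored PCR, where efficiency differences compound until one end disappears and counts stop reflecting dosage. Your libraries are PCR-free shotgun preparations, so that amplification never happened, and single-copy flanks should align well on both sides.

One heterozygote among four plants contributes one of eight chromosome copies. At 200-fold coverage, expect about 25 reads across each junction, or somewhat fewer after requiring enough overlap to align. Missing an end by chance is very unlikely at that depth.

Collect split reads and discordant pairs, and require left and right junctions that define the nine-base duplication. Estimate the allele fraction as the mean of the two junction counts divided by that mean plus the reads spanning the empty site. Look for roughly one eighth, allowing for sampling noise. Assign each insertion to the plant where its row and column cross, set aside one-ended or very faint candidates, and confirm your chosen alleles in progeny.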